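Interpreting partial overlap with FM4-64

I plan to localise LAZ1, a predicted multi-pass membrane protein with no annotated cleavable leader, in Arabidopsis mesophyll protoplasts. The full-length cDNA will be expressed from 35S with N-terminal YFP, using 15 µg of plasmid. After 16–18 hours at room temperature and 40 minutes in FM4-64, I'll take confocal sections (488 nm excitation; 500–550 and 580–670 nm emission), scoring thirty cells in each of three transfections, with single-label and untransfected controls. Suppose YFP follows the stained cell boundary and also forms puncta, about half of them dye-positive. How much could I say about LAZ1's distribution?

The straightforward reading is that YFP–LAZ1 occupies the plasma membrane and endosomes. By 40 minutes, FM4-64 labels the cell surface and the trans-Golgi network/early endosomes, and may be reaching later endosomes. The dye-negative puncta could be Golgi or endosomes it has not yet reached, so naming them would require markers. Your controls cover bleed-through and chlorophyll fluorescence.

Could N-terminal YFP have hidden a targeting signal? That is chiefly a danger when a protein needs an exposed signal peptide or organelle transit peptide, and LAZ1 has no annotated leader. Multi-pass proteins of this kind generally enter the ER using their transmembrane segments and are then sorted by motifs that seldom need a free N-terminus. Failed insertion or folding would tend to give ER retention or aggregates, whereas your fusion reaches the surface and dye-accessible compartments. The tag is therefore an unlikely explanation for this pattern.

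The reading holds. If the three transfections agree, you can report that transiently expressed YFP–LAZ1 localises to the plasma membrane and intracellular puncta, about half of which are endocytic compartments.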